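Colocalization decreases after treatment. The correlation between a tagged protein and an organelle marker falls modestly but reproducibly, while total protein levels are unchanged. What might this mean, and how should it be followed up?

The simplest explanation is that some protein has left the organelle, which would not change total levels. However, correlation also falls if the organelle fragments or swells, the marker redistributes, or either channel becomes dimmer and noisier. GFP quenching in acidic compartments and loss of potential-sensitive dyes are common examples.

Start with your existing images. Subtract background, segment the organelle using only the marker, and measure the protein's mean intensity there relative to nearby cytoplasm free of puncta in each cell. Record organelle area and marker brightness too. A lower ratio with a stable marker and more diffuse protein supports release, while an unchanged ratio with altered shape or brightness points to a measurement effect. New puncta suggest clustering or transfer to another compartment, so measure their distance from the organelle, compare with puncta randomized within the same region, and costain for likely destinations. If they sit just beside the organelle, rely on those distances, because adjacent signal falls outside the mask and inflates any surrounding reference ring, which can make recruitment look like loss.

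Next, run a time course with vehicle, washout and a second organelle marker, ideally following the same live cells. Use identical, unsaturated settings and cells with similarly low expression. About 30 cells per condition in each of three or more experiments is a reasonable start, with statistics on the experiment means. Plot individual cells as well, since a modest average can hide a strongly responding minority.

If the shift holds, confirm it for the endogenous protein by immunostaining or fractionation.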